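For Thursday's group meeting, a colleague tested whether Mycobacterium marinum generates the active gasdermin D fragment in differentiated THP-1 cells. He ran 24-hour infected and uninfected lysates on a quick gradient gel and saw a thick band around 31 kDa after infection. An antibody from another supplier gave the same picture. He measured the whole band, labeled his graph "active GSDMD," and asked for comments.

This graph could overstate the active fragment, or show it where there is none. In THP-1 cells carrying mycobacteria, a thick band at this position can hide two fragments, with only the upper matching the pore-forming one. If they are equally intense, measuring both doubles the answer. Both can bind different antibodies, so his second blot supports only that the signal comes from gasdermin D.

He needs a positional standard on the same gel. He should prime differentiated THP-1 cells with LPS (100 ng/mL, four hours), add nigericin (20 µM, 30 minutes), and load that lysate next to his samples. A long run on 12% Bis-Tris, with 20 µg per lane and a light exposure, should reveal whether his band splits. The pattern is not widely documented, so he should not assume that it will.

Only the band that co-migrates with the standard belongs in the graph. Divide its actin-normalized intensity by the uninfected value, or plot band/actin if that value is at background. Label the axis "GSDMD cleavage," since migration cannot prove that pores formed.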